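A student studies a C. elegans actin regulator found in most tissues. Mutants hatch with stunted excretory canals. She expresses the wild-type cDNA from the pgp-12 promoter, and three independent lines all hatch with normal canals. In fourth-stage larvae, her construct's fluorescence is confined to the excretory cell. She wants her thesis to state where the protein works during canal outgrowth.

**Question 1. What can she conclude?**

The rescue is consistent with excretory cell action, but other tissues may contribute. Outgrowth starts in embryos, where pgp-12 reporters, like glt-3 reporters, are also expressed elsewhere. Her larval images miss that period, and all three lines share the promoter. How often this produces misleading rescue is unknown.

**Question 2. How should she strengthen the rescue experiment?**

She should image her exact construct in whole embryos up to hatching. If other cells fluoresce, she should repeat the rescue with the 785 bp T28H11.8 promoter, checking it likewise. Success would support autonomy. Failure would be ambiguous, because expression is detected only from the threefold stage.

**Question 3. How can she test necessity?**

She should add a ZF1 degron to the endogenous protein, drive ZIF-1 with the validated promoter, and verify loss from that cell alone. Driver-only and tag-only animals must hatch with normal canals. The latter matter because native ZIF-1 degrades tagged proteins in early embryonic somatic cells. If the protein is needed then, she should use zif-1(gk117).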